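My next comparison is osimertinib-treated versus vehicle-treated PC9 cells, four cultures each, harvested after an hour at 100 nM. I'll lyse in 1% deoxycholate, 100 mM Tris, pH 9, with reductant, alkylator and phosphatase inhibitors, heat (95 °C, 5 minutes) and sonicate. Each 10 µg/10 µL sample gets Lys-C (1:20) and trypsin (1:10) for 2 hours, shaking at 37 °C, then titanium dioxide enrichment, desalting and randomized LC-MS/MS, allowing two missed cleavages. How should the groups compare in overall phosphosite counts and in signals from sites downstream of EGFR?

If this comparison misled me despite tight replicates and clean runs, the cause would probably be something shared by all eight samples, so I'll work backwards through the common steps.

The short digestion is one candidate. Phosphates near lysine or arginine slow cleavage, and consistently incomplete digestion would still look reproducible. To change the answer, though, it would have to push many peptides beyond two missed cleavages or act differently between groups. Here the protein is heat-denatured and concentrated at 1 µg/µL, with about 1 µg of trypsin and 0.5 µg of Lys-C in a detergent both tolerate well. That much enzyme largely compensates for the shorter time. I'd expect any extra missed cleavages to be modest and equal in both groups.

Further back, I could lose the biological difference during harvesting, since slow handling lets phosphorylation decay in the vehicle cells. That would have to erase most of a large contrast. Prompt lysis with phosphatase inhibitors and heating makes this unlikely.

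Finally, I could mistake limited coverage for a lack of effect. Phosphotyrosine makes up a small share of a titanium dioxide enrichment, so from 10 µg I may miss some EGFR sites. However, downstream serine and threonine sites offer many other readouts. PC9 cells depend on EGFR with an exon 19 deletion, and an hour at 100 nM osimertinib is ample to inhibit it.

I therefore expect similar overall phosphosite counts in the two groups, probably in the thousands depending on the instrument, with at most a small dip after treatment. EGFR-dependent signals should fall clearly, often severalfold, including EGFR Y1068 and Y1173, SHC1 and GAB1 sites where detected, ERK1 T202/Y204, ERK2 T185/Y187 and RSK targets. AKT and mTOR outputs should also decline, though S6 may lag. Some sites will drop below detection in treated cells, while most of the phosphoproteome stays unchanged. I would run it as planned.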